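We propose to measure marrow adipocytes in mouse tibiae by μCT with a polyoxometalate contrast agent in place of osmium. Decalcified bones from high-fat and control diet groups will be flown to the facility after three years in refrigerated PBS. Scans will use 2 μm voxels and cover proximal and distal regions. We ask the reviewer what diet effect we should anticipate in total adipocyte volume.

Most readers will ask whether adipocytes can be resolved, but 2 μm voxels are ample for cells tens of micrometres across. My concern is that the proposal treats an aged, transported shell as a sealed one. No imaging method, however sharp, can count material that has already fallen out.

In osmium work, tibiae with comparable histories can have a ruptured proximal cortex and depleted marrow, possibly owing to storage or flight. Whether this happens with your preparation is unknown, but changing the stain gives no assurance. I would anticipate more fat on the high-fat diet, with the measured increase weakened or erased if those bones have leaked.

Please add an assessment of the cortex, blind to diet and ahead of segmentation. First confirm that your contrast shows the wall, then search every bone's cross-sections for splits accompanied by absent or extruded marrow. A well-preserved distal region is insufficient, since distal fat is unaffected in ruptured osmium-stained bones. Within each diet and sex, compare ruptured and intact tibiae by region. The same problem should appear as a proximal and total deficit with similar distal values. Estimate the proximal and total diet effects from intact tibiae only.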